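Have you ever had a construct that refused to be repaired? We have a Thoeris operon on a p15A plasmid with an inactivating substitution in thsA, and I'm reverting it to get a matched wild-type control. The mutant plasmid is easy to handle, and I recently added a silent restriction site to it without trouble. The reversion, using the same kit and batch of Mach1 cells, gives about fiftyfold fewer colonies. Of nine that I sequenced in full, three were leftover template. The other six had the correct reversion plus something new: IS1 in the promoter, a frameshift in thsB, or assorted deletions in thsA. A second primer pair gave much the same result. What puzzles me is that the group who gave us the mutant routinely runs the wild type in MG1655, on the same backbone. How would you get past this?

My best bet is that the reversion works, but active Thoeris is toxic in Mach1, so I'd transform the reaction directly into the other group's MG1655, which is known to maintain it. All six revertants picked up another likely inactivating change, while the silent edit was easy, which points to selection against function, presumably through NAD+ depletion by ThsA. Mach1 derives from E. coli W, whereas MG1655 is K-12, so something in that background, perhaps a prophage product, could trigger the system or raise its expression.

Split one reversion reaction between Mach1 and MG1655, transforming the mutant plasmid alongside to normalise for competence. MG1655 will restrict unmethylated PCR product carrying EcoKI sites, so if yours has any, electroporate or use an hsdR derivative. DH5α methylates those sites, so its plasmid will move readily into MG1655, but keep that route in reserve, since even a K-12 cloning strain may select for broken copies. Extend the DpnI digest to reduce template, pick small colonies as well as large ones, and sequence the whole plasmid from several. Then confirm phage protection beside the mutant and an empty vector.

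Meanwhile, ask the other group for their wild-type plasmid and growth conditions. Transforming equal amounts of wild type and mutant into Mach1 and MG1655 is the quickest clean test, and a wild-type deficit only in Mach1 would confirm a host effect. Their plasmid may even be your matched control already.

If theirs is happy in both hosts, compare the full sequences. Your mutant could carry a promoter or copy-number change that is harmless until ThsA is restored, in which case you should introduce the substitution into their plasmid instead. Theirs could also have acquired an attenuating mutation, so check that it still protects against phage. If theirs struggles in both hosts in your hands, match their medium and temperature, and repress the promoter if possible, for example with 0.2 to 0.5% glucose for an arabinose or lac promoter.

As a fallback, put both alleles under tight inducible control or integrate them at single copy. Freeze verified clones immediately in the tolerant host, since passaging will favour escape mutants.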